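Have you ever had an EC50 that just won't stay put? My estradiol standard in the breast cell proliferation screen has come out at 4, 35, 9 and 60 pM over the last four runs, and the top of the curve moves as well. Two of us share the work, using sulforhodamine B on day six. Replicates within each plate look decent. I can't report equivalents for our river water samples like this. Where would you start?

I'd start with the cells' condition at dosing. A fifteenfold spread with a moving top and tight replicates suggests differences in hormone washout, seeding density or passage. First sort the four runs by operator, since 4 and 9 versus 35 and 60 could simply be the two of you.

- If vehicle growth varies, suspect residual estrogen. Use one stripped serum lot, a narrow passage range and a fixed washout, such as 72 hours. Add 100 nM fulvestrant wells, where a large drop below vehicle reveals background estrogenic activity.
- If the raw maximum varies, standardize counting and seed about 2,500 cells per 96-well plate well. Confluence or absorbance above about 2 flattens the top and shifts the EC50.
- If potency follows the operator, suspect dilutions. Make them in ethanol in glass from one stock, and add to medium just before dosing, with matched solvent at 0.1% or less.

The quickest test is for each of you to make a dilution series and run both series on your own plate, seeded from one suspension. Differences will follow the series or the handler. If everything agrees, between-run cell preparation is the likely culprit, so restart from an early frozen bank.

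Calculate equivalents against a full standard curve on each plate, and repeat runs where a frozen quality control extract misses preset limits.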